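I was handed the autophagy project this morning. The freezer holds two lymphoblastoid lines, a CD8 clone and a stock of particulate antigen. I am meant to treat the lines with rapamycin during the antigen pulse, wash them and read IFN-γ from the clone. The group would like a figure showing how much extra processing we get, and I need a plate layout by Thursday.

Above all, I need minimal peptide alongside particles in every condition, titrated to comparable, subsaturating responses. I should expect IFN-γ to fall, because rapamycin can dampen even processing-independent stimulation after washing, with viability, uptake and MHC-I looking fine. The evidence is slim, so I'll pilot it.

For each run, I'll take each antigen's drug/vehicle ratio, R, and calculate D = ln(R particles) − ln(R peptide). That cancels suppression if it scales both equally. I'll only write "processing" if D reliably departs from zero and uptake doesn't account for it.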